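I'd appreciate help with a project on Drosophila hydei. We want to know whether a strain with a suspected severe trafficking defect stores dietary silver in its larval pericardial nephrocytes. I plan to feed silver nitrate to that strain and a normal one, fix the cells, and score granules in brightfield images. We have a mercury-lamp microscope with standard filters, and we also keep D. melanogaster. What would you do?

A quick score of "no granules, so no storage" could mistake pale deposits for absent ones. In formaldehyde-fixed garland nephrocytes of D. melanogaster larvae, silver inclusions can be only yellowish. After brief UV, normal cells show brown granules and severely defective cells show next to none. You are changing both species and cell type, so use that treatment as a starting point and verify it in your material.

1. Grow larvae from eggs on 20 g yeast in 35 ml of 1.5% agar containing 0.005% silver nitrate, with parallel cultures lacking silver. Confirm that D. hydei develops on this food. Add wild-type D. melanogaster to supply garland cells as a reference.
2. Dissect wandering third-instar larvae in PBS. Fix at room temperature for half an hour in PBS with 4% formaldehyde.
3. Pick out cells under brightfield, keeping the UV shutter closed.
4. Photograph spare normal D. hydei cells from both diets, and the reference cells. Illuminate them for 10 seconds with a 100 W mercury lamp through a DAPI set such as Zeiss 49, and photograph again. Repeat after another 10 seconds.

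Let those pictures determine the next move. If the silver-fed pericardial cells end up with brown granules and the silver-free ones don't, go ahead. If their deposits are dark from the outset and unaffected by UV, ordinary photography is sufficient. If silver-free cells also brown, or normal cells show nothing while the reference works, this readout can't answer your question, and you should measure silver chemically.

For the main comparison, use constant camera settings and merge several brightfield focal planes, starting with a 40x/0.75 objective. Score clear granules against near absence. Above all, if you go ahead with UV, give both strains and both diets the same 10 seconds through the same optics, however empty the cells look.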